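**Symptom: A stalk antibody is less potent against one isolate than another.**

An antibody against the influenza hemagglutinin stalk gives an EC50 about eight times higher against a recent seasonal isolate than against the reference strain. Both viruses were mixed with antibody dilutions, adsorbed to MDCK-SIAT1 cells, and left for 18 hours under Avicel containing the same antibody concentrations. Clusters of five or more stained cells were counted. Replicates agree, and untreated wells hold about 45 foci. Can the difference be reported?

High EC50s arise when a virus is less sensitive, or when a protocol removes antibody before it has finished acting. Stalk antibodies can suppress multicellular foci largely by limiting spread after entry, so an antibody-free overlay can make them look roughly tenfold weaker. Here, the Avicel contained antibody at full concentration throughout the incubation, which rules out that explanation. Read the curves as usual. Report that the isolate is about eightfold less sensitive in this assay, and give the antibody timing and five-cell threshold alongside both EC50s.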